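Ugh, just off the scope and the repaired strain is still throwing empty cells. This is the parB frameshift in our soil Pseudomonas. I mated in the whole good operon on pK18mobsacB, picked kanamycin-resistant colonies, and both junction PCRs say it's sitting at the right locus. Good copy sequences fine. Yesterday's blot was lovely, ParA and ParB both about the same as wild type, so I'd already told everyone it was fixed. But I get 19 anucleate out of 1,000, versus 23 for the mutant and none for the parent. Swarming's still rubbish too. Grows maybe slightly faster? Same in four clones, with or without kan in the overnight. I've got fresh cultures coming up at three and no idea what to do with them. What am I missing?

You're most likely missing the second crossover. Kanamycin selection on pK18mobsacB gives a single crossover, leaving both alleles and the backbone at the locus. In P. aeruginosa, such parB integrants can stay defective in segregation and swarming despite normal-looking ParA and ParB levels, and recover once the native locus is restored. Your isolate may well behave similarly. Your 19 versus 23 is no detectable rescue, even with slightly faster growth, and four matching clones argue for something systematic.

The mechanism is uncertain, but I'd consider these causes, in order:

1. The duplication may upset ParA and ParB balance or timing too subtly for a blot to show. It could also disturb neighbouring genes or add parS sites if your insert carries any. Resolving it fixes this. Integrating the same plasmid into the parent would test it.
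2. The frameshifted product may interfere. A truncated ParB retaining its N terminus could still engage ParA, and your blot could miss it. Check the predicted size and antibody epitope, then rerun on a 15% gel. Removing the mutant allele is the fix.
3. The mutant may carry a second mutation. If a clean repair still fails, sequence its genome alongside the parent's and rebuild the frameshift in a fresh background.

At three, start selecting the second crossover:

1. Freeze the integrants, and save pellets for the blot.
2. Dilute two clones 1:1,000 into LB without kanamycin and grow overnight.
3. Plate tenfold dilutions on salt-free LB with 10% sucrose at 25 to 30 °C, with a plain plate for comparison.
4. Patch about 50 colonies with and without kanamycin. Keep the sensitive ones, since resistant survivors usually just have broken sacB.
5. Amplify the locus from 12 to 20 using primers outside the cloned region, and sequence across the frameshift. Either allele can remain, so screen more if the mutation lies near one end of the insert.

Keep a sibling that retained the frameshift as your matched control, alongside the parent and integrant. Then count anucleates blind in exponential cultures in the same medium, scoring at least 5,000 cells to support full rescue, and compare swarming on one batch of plates. For now, tell everyone that ParB expression is back and the repair needs one more step.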